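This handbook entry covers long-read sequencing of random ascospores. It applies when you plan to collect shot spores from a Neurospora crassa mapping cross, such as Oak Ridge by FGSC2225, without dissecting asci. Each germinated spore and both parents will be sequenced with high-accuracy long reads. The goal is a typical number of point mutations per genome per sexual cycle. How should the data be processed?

1. Assign every new mutation to the parent that supplied the surrounding DNA. The FGSC2225 genome shows very little repeat-induced point mutation (RIP), even with a proficient partner, and gains some 5 mutations per cycle against a proficient average of some 135. A random spore is a mosaic of both parents, so the simple mean per spore is only about half the proficient parent's rate.

2. Record how much of each parent's genome is present and callable in each spore. Align to both parental assemblies and pay particular attention to repeats. A repeat that was not inherited, or was poorly covered, says nothing about RIP.

3. Score clustered C-to-T or G-to-A changes in well-covered duplicated sequence for each parent. Heavy RIP in a spore can come entirely from one side of the cross.

4. Judge each parent over many spores from different perithecia. Treat a genome as deficient when it supplies almost none of these changes. Unequal totals are insufficient, because proficient strains differ widely.

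5. Calculate each parent's rate as its assigned mutations, summed over spores, divided by the number of copies of its genome surveyed. Obtain that denominator by adding the fractions from step 2. Forty spores, for example, supply about twenty copies of each parental genome. Work out repeats and unique sequence separately and add the results, since mutations are concentrated in repeats.

6. Keep the plain mean per spore under its own label. It correctly describes what an average offspring of this cross inherits. Note the partner and the direction of the cross, because the values may not transfer to other arrangements.

7. Choose the figure to report as typical. If both parents are proficient, average their rates. If one is deficient, list it separately and enter the proficient parent's full rate from step 5.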